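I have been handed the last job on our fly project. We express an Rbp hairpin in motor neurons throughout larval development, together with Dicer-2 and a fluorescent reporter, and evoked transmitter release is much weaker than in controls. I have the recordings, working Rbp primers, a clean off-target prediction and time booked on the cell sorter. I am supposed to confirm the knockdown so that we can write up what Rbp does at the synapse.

My first thought is to measure Rbp and stop, but that cannot show that only one gene changed. Rbp RNAi can roughly halve unc-13 mRNA and remove nearly as much Unc-13A protein as targeting unc-13 directly. That alone could weaken release, so the partners must be primary readouts.

I will measure Rbp, unc-13, cac and Rim, plus stj if there is room. If we pursue firing or behavior, I will add Shaker, Shab, Hk, qvr and SKIP, which can also fall, with eag or para to reveal a general decline. I need both reporter and Dicer-2 transcripts, since one can match between genotypes while the other differs.

I will sort neurons from knockdowns and from controls matched for driver, transgenes and insertion site, ideally carrying a non-targeting hairpin. Running the same panel on unc-13 RNAi will give me a benchmark and test reciprocity.

For each gene, I will calculate E^(control Ct − knockdown Ct), where E is amplification per cycle, and divide by the geometric mean of that quantity for stable references such as αTub84B and EF1α. Variation between biological replicates will set the sample size needed to resolve a 30–50% drop. I will avoid a rigid knockdown cutoff, because losing half the message can accompany losing most release.

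I can call a partner preserved only if its confidence interval excludes a meaningful decrease. I will check decreases by immunostaining, summing partner intensity within each Brp-marked active zone.

If a partner falls, I will report a combined perturbation. A non-overlapping hairpin or mutant can distinguish coupling from off-target silencing, and restoring the partner can test its contribution. The evidence for this coupling comes from one neuron class, and its mechanism and share of the phenotype are unproven, so I need our own measurements before writing that conclusion.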